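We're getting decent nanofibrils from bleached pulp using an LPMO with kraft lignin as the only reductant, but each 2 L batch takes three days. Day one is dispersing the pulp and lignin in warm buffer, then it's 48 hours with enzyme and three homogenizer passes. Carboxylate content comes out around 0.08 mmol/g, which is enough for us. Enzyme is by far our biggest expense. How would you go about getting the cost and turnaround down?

First, eliminate day one: soak the pulp alone overnight, add lignin freshly dissolved in dilute NaOH, readjust the pH and add enzyme straight away. A warm day with the pulp can leave lignin less effective at driving the LPMO, so this may save enzyme too. It doesn't hold in every system, so compare both schedules in duplicate 50 mL trials with equal enzyme time.

Next I'd try a slow hydrogen peroxide feed, since peroxide supply probably limits your rate. Keep the lignin and compare 25, 50 and 100 µM per hour at half your enzyme dose against your current recipe. Measure carboxylate at 8 and 24 hours. Accumulating peroxide inactivates the LPMO, so slow the feed if test strips show it rising.

Then find the lowest dose that still fibrillates well, since light prerefining or a fourth pass probably costs less than the enzyme it saves. Titrate untreated pulp too, as it may account for much of your 0.08 mmol/g.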